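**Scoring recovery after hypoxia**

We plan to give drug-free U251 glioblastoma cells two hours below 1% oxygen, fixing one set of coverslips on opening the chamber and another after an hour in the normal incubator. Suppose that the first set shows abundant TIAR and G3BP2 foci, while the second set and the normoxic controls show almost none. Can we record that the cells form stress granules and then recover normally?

Yes. An empty coverslip is doubtful when there is no evidence that granules ever formed. U251 and U3024 cells make them within one to two hours below 1% oxygen in pyruvate-free DMEM, but Neurobasal growth medium may block them, and late fixation can lose them. A poor response in such a medium calls for a repeat in pyruvate-free DMEM.

Here, the coverslips fixed on opening are full of granules, so the medium plainly permits induction. U251 granules dissolve completely within 15–30 minutes of reoxygenation, even in pyruvate-free DMEM, and their absence after an hour is expected. Follow the ordinary procedure.

1. Keep all coverslips in their current medium. It supports a clear response, so changing it would solve nothing.
2. Remove half the medium from each dish, including the controls. A smaller volume carries less dissolved oxygen, and matched handling keeps the comparison fair.
3. Flush the chamber with nitrogen for ten minutes, and expose for two hours in total with a reflush halfway. This brings oxygen below 1% and keeps it there.
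4. Fix the first set immediately, along with its controls. This set demonstrates induction, and any delay would let recovery begin.
5. Return the second set to the normal incubator for one hour, then fix it with its controls. Time this from opening the chamber, because that is when oxygen returns.
6. Stain all sets together, and score the percentage of cells with cytoplasmic foci positive for both TIAR and G3BP2. Shared staining and imaging settings make the time points comparable.
7. Report both time points beside their controls, since the first gives the second its meaning. Record the result as granule formation followed by normal recovery within one hour.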